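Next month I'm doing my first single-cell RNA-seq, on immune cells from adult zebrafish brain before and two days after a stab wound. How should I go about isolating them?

I'd dissociate the telencephalon quickly in the cold and sort live fluorescent cells from a reporter line. For microglia and macrophages, mpeg1:GFP is the usual choice, though it also labels some B cells and misses neutrophils and most T cells. For a broader survey, use cd45:DsRed if you can get it, bearing in mind that it misses B cells. Without a reporter, sort on scatter and identify the immune cells computationally, accepting lower purity.

Start with five to ten telencephala per sample, assuming that's where you stab, and aim for three independent pools per condition. Stagger the injuries so that control and wounded fish are processed together, matched for age and sex. Dissect into ice-cold PBS and rinse off blood and clots, or perfuse if circulating cells would confuse your question.

Mince the tissue, triturate gently in calcium-free and magnesium-free HBSS with 1% BSA, and pass it through a 40 µm strainer. Spin at 300 g for five minutes at 4°C. Staying cold limits the artificial activation that can resemble an injury response. If the yield is poor, use papain at about 20 U/ml with DNase for 15 to 20 minutes at 28 to 30°C, adding actinomycin D to limit new transcription. A 30% Percoll spin clears troublesome myelin, but costs cells.

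Sort single, DAPI-negative, reporter-positive cells through a 100 µm nozzle into BSA-coated tubes containing a little buffer, setting the gates with a nontransgenic brain. Keep the scatter gate generous, because activated macrophages are larger and more granular. For 10x, aim for over 85% viability and roughly 700 to 1,200 cells per µl in EDTA-free PBS with 0.04% BSA, and load promptly.

Above all, rehearse the whole preparation on uninjured fish before booking the run. They will give the fewest cells, and you can lose half during washing and concentration, so the final count tells you how many fish you need to load 10,000 to 15,000 cells per sample.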